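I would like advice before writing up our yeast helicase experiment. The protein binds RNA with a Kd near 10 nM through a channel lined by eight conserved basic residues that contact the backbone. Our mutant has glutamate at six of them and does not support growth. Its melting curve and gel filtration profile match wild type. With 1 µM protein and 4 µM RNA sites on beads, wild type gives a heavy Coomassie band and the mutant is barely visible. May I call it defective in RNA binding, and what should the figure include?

Yes, that is the right reading. A strong mutant band becomes likely when a tight binder loses just one peripheral contact, since the rest of the channel holds on and micromolar reagents keep it nearly saturated. Even that outcome is not consistent across labs, so test it directly if you later make single substitutions.

Your construct reverses the charge at six of eight positions. Few basic contacts remain to compensate, and the glutamates should repel the backbone. A faint band is what I would predict, and your folding checks argue against a damaged preparation.

Finish the experiment in the standard way. Repeat it with independent preparations, treating both proteins identically. Show input and eluate lanes alongside a control with no RNA on the beads. Measure the bands within the stain's linear range, subtract the control, and plot recovery as a fraction of input.

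State that the substitutions strongly reduce RNA binding under these conditions. A gel shift titration is needed only if you also want to say how far the affinity has fallen.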